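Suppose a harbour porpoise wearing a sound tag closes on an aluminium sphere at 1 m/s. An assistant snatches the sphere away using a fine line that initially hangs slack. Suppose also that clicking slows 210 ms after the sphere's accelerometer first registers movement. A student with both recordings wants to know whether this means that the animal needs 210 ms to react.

The usual approach starts the clock at accelerometer onset, which can be before the porpoise has anything to detect.

**1. How much could this matter?**

Onset can lead the reversal of echo range by around 100 ms. If it did here, latency from reversal would be 110 ms, roughly half the student's value. The evidence for that lead is limited, so it must be measured on this rig.

**2. Would the shorter value be correct?**

It might be too short. The gap could reflect tightening and spin that scarcely affect the echo, but the sphere could also be moving detectably before it outpaces the animal.

**3. How should the student decide?**

She should synchronise the sensor with an echogram of click-aligned echoes. For 10–20 pulls, she should report latency from onset, first echo change and reversal. A large lead calls for a few trials that take up slack only. If these provoke more responses than no pull, she should remove the cue or give a range. If not, she should time from the first echo change when it comes well before reversal, and otherwise from reversal, stating the lead.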